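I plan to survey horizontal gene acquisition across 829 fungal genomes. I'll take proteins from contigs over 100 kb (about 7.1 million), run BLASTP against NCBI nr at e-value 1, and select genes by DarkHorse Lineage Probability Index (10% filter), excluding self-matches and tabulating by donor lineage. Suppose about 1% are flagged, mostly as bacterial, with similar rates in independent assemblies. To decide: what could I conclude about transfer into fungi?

We have about 71,000 flagged proteins, roughly 86 per genome. Could they be contaminants? Contigs over 100 kb exclude most stray bacterial fragments, and agreement between independent assemblies helps further, so contamination probably doesn't dominate.

Now let's look at what we compare against. DarkHorse considers hits within 10% of the best non-self score and asks how well their lineages fit. But nr samples bacteria far more densely than most fungal lineages or other microbial eukaryotes. Once we remove self-matches, an inherited gene that was lost or is unsampled in relatives can have only bacterial top hits. An e-value of 1 adds chance matches for orphan proteins. Conversely, a real transfer shared with sequenced relatives finds those fungi first and escapes the flag.

Would these errors cancel? We have no reason to think so, since false flags should concentrate in isolated lineages and misses in well-sampled ones. Misclassifying just one native protein in 200 would supply half our signal, which is entirely plausible. Independent assemblies would reproduce the error because they face the same database, and that database also favours bacteria as apparent donors.

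We could therefore conclude that about 1% of proteins have unexpectedly foreign matches and are candidates for transfer. Some will be real, but we have established neither a transfer rate, a lower bound, nor donor proportions. We should require strong, long alignments and build broadly sampled trees for a random subset of candidate families, looking for fungal sequences nested firmly within bacterial clades. Counting each ancestral acquisition once would then let us estimate how many events the candidates represent.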